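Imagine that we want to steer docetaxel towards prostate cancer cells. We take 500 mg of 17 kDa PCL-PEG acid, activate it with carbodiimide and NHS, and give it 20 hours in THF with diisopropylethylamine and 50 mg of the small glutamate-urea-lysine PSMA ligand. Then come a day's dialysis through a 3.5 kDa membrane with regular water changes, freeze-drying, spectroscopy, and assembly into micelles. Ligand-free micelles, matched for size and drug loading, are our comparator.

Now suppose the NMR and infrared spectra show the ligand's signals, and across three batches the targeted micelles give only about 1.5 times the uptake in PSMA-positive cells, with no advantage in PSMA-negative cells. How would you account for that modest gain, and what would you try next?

The ligand couples through its lysine amine, leaving the glutamate-urea end to enter PSMA's deep binding pocket. Micelles also enter cells by nonspecific endocytosis, so targeting adds to an existing baseline.

We might wonder whether the spectra show leftover free ligand, which would compete for PSMA. We added roughly 160 µmol to 30 µmol of polymer, but the ligand is water-soluble and only about 320 Da, so a day's dialysis at 3.5 kDa with water changes should clear the excess. A reproducible advantage confined to PSMA-positive cells also points to attached, working ligand.

We therefore read the 1.5-fold gain as real but modest targeting. Most likely, nonspecific uptake is substantial and only some ligands are well presented beyond the PEG corona. Next we would estimate ligand per chain by NMR, vary its surface density, and put it on a longer PEG than its neighbours, perhaps with a hydrophobic linker to improve affinity. We would compare these at short incubation times, expecting excess 2-PMPA, a PSMA inhibitor, to abolish the targeted gain.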